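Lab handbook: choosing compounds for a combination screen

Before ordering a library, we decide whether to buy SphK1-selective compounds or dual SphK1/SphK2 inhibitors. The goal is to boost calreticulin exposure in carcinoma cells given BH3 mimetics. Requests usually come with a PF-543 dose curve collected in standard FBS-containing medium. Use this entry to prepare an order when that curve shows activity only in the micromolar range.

Ordering only dual inhibitors could discard useful SphK1 compounds, because serum's sphingosine-1-phosphate (S1P) may conceal their effect.

1. Rinse cells and retitrate in 5% delipidated FBS beside ordinary FBS, to test with less external S1P.
2. Keep the mimetics submaximal in each, since delipidation may sensitize cells.
3. Divide combination signals by the same medium's mimetic-only signal. Enhancement at 100 nM favors buying SphK1 compounds, because that dose spares SphK2.
4. Check S1P add-back and confirm genetically before purchasing, because masking is unproven.
5. Screen in delipidated serum to preserve sensitivity, remembering that hits may fail in S1P-rich conditions.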